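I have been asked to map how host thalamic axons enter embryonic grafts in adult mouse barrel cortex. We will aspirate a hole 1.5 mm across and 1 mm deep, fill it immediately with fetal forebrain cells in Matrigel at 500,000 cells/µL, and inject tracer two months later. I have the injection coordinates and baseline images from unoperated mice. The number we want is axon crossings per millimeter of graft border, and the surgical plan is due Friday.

An axon count at the border depends on the graft touching the host. If there is a gap, I could mistake a poor fill for poor innervation, so I need to settle the carrier first.

My instinct is half Matrigel, to clear the usual 3-4 mg/mL threshold for a firm gel. But with packed cells in a small cavity, extra matrix buys no safety. Even 1:2 or 1:3 Matrigel to medium can leave grafts variable in size and separated from the wall. I will start at 1 part Matrigel to 4 parts medium. That is only about 2 mg/mL, yet it sets and holds cells, possibly because the walls and cells provide support.

My plan is as follows.

1. I will note the lot's protein concentration and resuspend in cold 1:4 mix. The recipe includes 20 ng/mL VEGF and methylprednisolone, whose separate contributions are unknown, so I will hold both constant.
2. I will rinse until the bleeding ends, allowing 5-20 minutes.
3. I will deliver π × 0.75² × 1, or 1.77 µL, with roughly 0.5 µL more ready as the tissue takes up fluid.
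4. I will give it 10-30 minutes to gel before sealing with a coverslip. If it is liquid at ten, I will keep waiting.

The evidence for this ratio is thin and labs report mixed results, so the tracing cohort must wait for a pilot of 1:3, 1:4 and 1:5 from our lot. At two weeks I will score border gaps, graft area, variation between mice and evenness of the cells. Vessel density against the opposite hemisphere gets its own score, since 1:5 may give smaller grafts with more vessels. If the gel sets but gaps remain, I will try more medium first. Tracing can begin once the borders are reliably continuous.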